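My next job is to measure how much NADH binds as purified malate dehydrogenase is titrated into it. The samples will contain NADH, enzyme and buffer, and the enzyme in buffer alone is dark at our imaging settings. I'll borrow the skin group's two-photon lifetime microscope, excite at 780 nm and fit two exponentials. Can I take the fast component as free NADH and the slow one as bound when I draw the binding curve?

That assignment goes wrong if something besides NADH puts light into the channel. I would worry about it in undifferentiated keratinocytes, where mean lifetime grows by around half from 725 to 810 nm excitation. Keratin is the suspected contributor there, since its decay lies in the range expected of bound NADH.

What else could emit in my samples? The enzyme and buffer give no signal at these settings, and NADH is the only other ingredient. All the fluorescence therefore belongs to NADH, either free or on the enzyme. I have no need for a wavelength series or a fibroblast reference, and 780 nm will do as long as I collect enough photons.

I'll record the instrument response, measure NADH alone to establish the free lifetime, and then add enzyme at constant NADH concentration, temperature and pH. At each point I'll fit both components, inspect the residuals and divide the slow amplitude by the sum of the amplitudes. I'll read fast as free and slow as bound, and plot that fraction against enzyme concentration.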